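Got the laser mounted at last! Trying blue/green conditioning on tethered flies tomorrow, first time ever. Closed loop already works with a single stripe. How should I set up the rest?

Use four virtual 90° quadrants, with the whole arena switching between blue and green at each boundary and the laser tied to one color.

1. Tether flies aged two to four days today, gluing head to thorax with the head level, and provide sugar and water overnight.
2. Keep your stripe gain, display four identical stripes, and adjust brightness until untrained flies favor neither color.
3. Wearing wavelength-rated goggles, aim at the head, then enclose the beam. Use spare flies to find the lowest power that prompts escape without stopping flight.
4. Run two-minute blocks: two pretest, two training, one test, two training and two test.
5. Punish blue in half the flies and green in the rest.

If you use alternating blue and green bars on black instead, start with their centers 20° above eye level. At or below eye level, flies can avoid the heat yet remember little.

Score safe minus punished time over total time. Around 0.3 in tests is good, but expect to need twenty flies.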